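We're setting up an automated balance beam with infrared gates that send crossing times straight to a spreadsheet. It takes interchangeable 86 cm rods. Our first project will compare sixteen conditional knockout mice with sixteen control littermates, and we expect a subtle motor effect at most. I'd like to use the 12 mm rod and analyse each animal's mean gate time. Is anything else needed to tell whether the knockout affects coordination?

Add a side-view camera, because the gates cannot tell how a mouse travelled between them. In at least one mildly impaired line, animals unable to walk a beam often crawl at roughly walking speed. Your gates would log such a crossing as normal. Add rods too, since a difference can show at 10 and 8 mm and be missed at 12 and 6 mm.

1. Train for two days. On day three, film three trials each at 12, 10, 8 and 6 mm, in that order. Diameter will be mixed with practice or fatigue, so note that when reporting.
2. Fix your definitions before viewing anything. You could count belly dragging or clasping the rod's sides as a crawl, and a fall, jump or rescue as a failure. Have someone blind to genotype mark every trial as a walk, crawl or failure, including those that never trigger the second gate.
3. Divide each mouse's walks by all its attempts on each rod. One way to compare genotypes is Fisher's exact test on the numbers that do and don't walk at least twice, using 0.0125 as the threshold for four rods.
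4. Set the gates around the middle 70 cm and count hindlimb slips there. Report both measures by crossing style.
5. Results aren't uniform across labs. Some crawling lines are also slower or slip more, and some deficits emerge only or first on the thinnest beam. Compare crawls and failures on every rod, then compare same-rod times between genotypes and between styles. That tells you whether the gates miss a deficit, though not why mice crawl.
6. Poor coordination is the likely reason, but fear, motivation or build may play a part. Check weight, strength and gait before claiming it. A hanging wire and a horizontal ladder are reasonable options. On the ladder, examine step length, step timing and interlimb coordination, as times and missteps may look normal.

If all mice always walk, or knockouts are clearly slower or slip more, keep times and slips and report style alongside. If knockouts walk less often with normal gate times, make walking success a main outcome.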